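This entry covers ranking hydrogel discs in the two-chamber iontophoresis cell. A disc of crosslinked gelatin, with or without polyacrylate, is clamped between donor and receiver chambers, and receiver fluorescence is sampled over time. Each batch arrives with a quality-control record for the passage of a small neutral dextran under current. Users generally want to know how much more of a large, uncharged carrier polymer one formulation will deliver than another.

1. Test every formulation with neutral 3, 10 and 70 kDa dextrans, adding a carrier-sized one if needed. The batch record is insufficient because, even at 2% polymer, large tracers may lose about half their mobility in gelatin and gain mobility with polyacrylate.
2. Fill both chambers with the intended medium, because additives such as serum alter transport.
3. Measure resistance across the disc alone. Calculate E = IR/L, with L as its thickness, since equal currents need not give equal fields.
4. Record steady flux per area, J, with and without current for at least three discs. Calculate (J_on − J_off)/(CE), where C is donor concentration. This approximately removes diffusion and gives a transport coefficient that includes partitioning into the disc.
5. Divide blend by plain at each size, and quote the carrier-matched value. Opposing size trends compound, so a borrowed ratio can miss severalfold.
6. Check unexpectedly fast large tracers for charge, but keep the data if they prove neutral.
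7. Repeat the series for new recipes. Support for these trends is limited and conflicting, so verify them locally.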